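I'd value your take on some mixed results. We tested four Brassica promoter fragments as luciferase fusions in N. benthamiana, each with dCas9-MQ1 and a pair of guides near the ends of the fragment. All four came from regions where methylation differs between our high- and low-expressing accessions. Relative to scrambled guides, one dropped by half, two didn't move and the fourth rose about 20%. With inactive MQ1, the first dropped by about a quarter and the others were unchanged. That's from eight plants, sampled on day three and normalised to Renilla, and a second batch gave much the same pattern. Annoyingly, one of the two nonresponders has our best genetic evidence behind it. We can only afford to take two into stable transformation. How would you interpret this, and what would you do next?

I would provisionally take fragment one and the nonresponder with the best genetics. Fragment one looks partly repressed by binding alone, with a further drop plausibly due to methylation. The 20% rise is repeatable but small. Neither negative means much yet: the leaf may already have methylated those fragments, leaving MQ1 little to add, and end guides may miss the central sites.

Before committing, retest with active and inactive dCas9-TET1, using central, end and scrambled guides separately. A drop specific to active TET1 suggests methylation supports expression, and a rise suggests repression. Run bisulfite amplicons on all four with active, inactive and scrambled treatments.

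- If your genetic favourite is already heavily methylated in controls, judge it by TET1.
- If it stays poorly methylated with MQ1, add two internal guides and sample on days three and five.
- If it is barely expressed throughout, keep it, as it may need Brassica factors or native chromatin.
- If it stays equally active despite a clear methylation change, consider fragment four instead, provided its rise holds against inactive MQ1.

Carry the matching inactive enzyme into the stable lines too.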